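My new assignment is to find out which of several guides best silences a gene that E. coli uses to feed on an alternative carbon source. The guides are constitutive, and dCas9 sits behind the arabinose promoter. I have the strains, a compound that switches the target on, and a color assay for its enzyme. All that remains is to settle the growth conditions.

Carbon-utilization genes often respond to other sugars, so the standard 0.2% arabinose could silence my target for me. A matched control would expose that without restoring my signal. My starting condition will be no arabinose, because promoter leak alone can give around 100-fold knockdown. That is known for gusA, so I must check my own gene by comparing a few likely strong guides with a no-guide strain, with the target switched on. If they repress well, I will screen that way. Otherwise, I will edge arabinose upward, only while control activity holds.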